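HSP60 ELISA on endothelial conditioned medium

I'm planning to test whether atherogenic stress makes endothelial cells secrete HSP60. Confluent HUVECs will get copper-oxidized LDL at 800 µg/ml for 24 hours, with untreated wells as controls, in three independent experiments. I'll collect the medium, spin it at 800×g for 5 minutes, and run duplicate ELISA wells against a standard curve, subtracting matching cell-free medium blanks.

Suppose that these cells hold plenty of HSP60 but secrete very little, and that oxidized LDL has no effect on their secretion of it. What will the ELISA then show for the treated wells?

I start from what a conditioned-medium ELISA assumes. It works well for exported proteins such as cytokines, where cells hold little relative to what they release and remain intact. HSP60 is the reverse, an abundant, mainly mitochondrial protein with very little secretion here.

Will the cells stay intact? Copper-oxidized LDL commonly injures HUVECs at roughly 100–200 µg/ml, so 800 µg/ml for 24 hours is likely to kill a substantial fraction. If baseline release were, for illustration, 0.1% of cellular HSP60, spilling just another 1% would raise the reading about tenfold. The 800×g spin removes cells and large debris but leaves soluble protein, vesicles and many mitochondria. Cell-free blanks contain no dying cells and cannot correct for this.

I therefore expect treated wells to show clearly more HSP60 than controls, probably severalfold or more, even though secretion is unchanged. The increase would be leakage and would reproduce across all three experiments. I would titrate down to a sublethal dose, starting around 10–50 µg/ml, and compare the percentage of total HSP60 released with percentage LDH release from the same wells, alongside a membrane-integrity stain. Only release beyond what cell damage explains would support secretion.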